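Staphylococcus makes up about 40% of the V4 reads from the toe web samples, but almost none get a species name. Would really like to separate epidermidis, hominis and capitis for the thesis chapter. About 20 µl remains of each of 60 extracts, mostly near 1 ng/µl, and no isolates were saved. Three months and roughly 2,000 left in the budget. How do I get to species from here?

I'd sequence a Staphylococcus-targeted tuf amplicon from your existing extracts. V4 barely differs among these species, so reanalysis won't help, whereas tuf separates all three.

1. Choose a published staphylococcal tuf scheme with an Illumina-length product. Check it against reference genomes for your three species and other likely foot residents, including S. haemolyticus and S. warneri.
2. Get a quote now. Sixty samples on a shared 2 × 300 run should usually fit your budget, and 10,000 reads each is ample.
3. Reserve 10 µl of each extract. Pilot six samples using 2 µl per 25 µl reaction, a proofreading polymerase, the published annealing temperature and 30 to 35 cycles. Include a blank and a DNA mixture of the three species.
4. If the bands are clean, amplify the rest and sequence with both controls, aiming to submit within a month to leave time for a repeat.
5. Call variants with DADA2 and classify them against tuf sequences from reliably identified genomes. Report each species as a proportion of staphylococci, alongside the V4 genus totals.

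If the queue is too long, species-specific qPCR is a good alternative, ideally multiplexed to save DNA, though it misses other species. Full-length 16S is better if you also need other genera, but separates S. epidermidis and S. capitis less clearly.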